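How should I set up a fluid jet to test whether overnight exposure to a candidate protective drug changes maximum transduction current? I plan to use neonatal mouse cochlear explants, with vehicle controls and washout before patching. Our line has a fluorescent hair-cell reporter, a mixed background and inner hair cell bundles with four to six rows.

You need the full output of an irregular structure that your probe can break. In such measurements, light stimulation tends to leave some units idle and heavy stimulation destroys them, so the apparent limit may belong to the method.

Your many-rowed bundles probably won't be stimulated evenly. Both groups could read low, and a drug effect on the unrecruited current would go unseen.

Don't chase saturation with a larger sine wave, since the bundle can split first. Raise it only until the current levels off with the rows intact. Then use two identical bursts separated by an excitatory offset. Unvalidated but sensible starting values are five cycles at 50 Hz and a 100 ms step at a quarter of peak drive. Increase the step carefully until burst two stops growing. A ratio of burst two to burst one above unity suggests hidden current. Compare treatments on that ratio and the largest reproducible response.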